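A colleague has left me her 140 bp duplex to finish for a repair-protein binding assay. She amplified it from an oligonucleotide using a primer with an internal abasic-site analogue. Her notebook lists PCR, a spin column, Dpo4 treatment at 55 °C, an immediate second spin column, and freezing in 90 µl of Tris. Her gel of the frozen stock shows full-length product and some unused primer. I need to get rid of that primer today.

Exonuclease I is the obvious choice, and I see no reason to do anything else. I would hesitate if the primers were still mixed with Dpo4 and dNTPs, because at 37 °C they could be extended into nuclease-resistant dimers. But her second column came right after the fill-in and took out both enzyme and nucleotides. Nothing in this tube can extend a primer, so I can go straight to digestion.

I will add 10 µl of 10X ThermoPol for magnesium, set aside a gel sample, and add 0.5 µl of Thermolabile Exonuclease I. After 4 minutes at 37 °C, the tube sits on ice until the block is at 80 °C, where it spends 1 minute. Then I will do the usual column, with two washes and elution in 10 mM Tris-HCl, pH 8.0.

Before handing it back, I will run the starting and finished material on native and denaturing gels to confirm that the primer is gone, the duplex is intact, and no shorter products have appeared.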